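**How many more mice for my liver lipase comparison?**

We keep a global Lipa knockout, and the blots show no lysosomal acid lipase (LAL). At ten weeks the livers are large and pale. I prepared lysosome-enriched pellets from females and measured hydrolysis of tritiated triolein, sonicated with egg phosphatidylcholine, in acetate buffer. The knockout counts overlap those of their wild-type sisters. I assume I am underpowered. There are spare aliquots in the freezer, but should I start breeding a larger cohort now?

**Best answer**

Egg phosphatidylcholine (PC) is your only emulsifier, and it carries no net charge. LAL needs negatively charged phospholipids to reach full activity. Liver also contains unidentified acid lipases that manage without them, so your knockouts can read about as high as your controls. Breeding will not cure that. Thaw the spare aliquots and try this.

1. Most importantly, add phosphatidylinositol (PI). Use 300 µM triolein with your tracer and 45 µM PC/PI at a 3:1 molar ratio. You can include 17 µM bis(monoacylglycero)phosphate too. Prepare a 45 µM PC-only version for comparison, and afterwards save that version for questions about the other lipases.
2. Dry down the lipids, sonicate in 100 mM sodium acetate (pH 4.5), then add 5% fatty-acid-free albumin.
3. Split each preparation across both substrates, with vehicle, 20 µM Lalistat 2 or 20 µM orlistat. That makes six conditions per mouse.
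4. Mix substrate 1:1 with sample containing 50 µg protein and leave it for 60 minutes at 37 °C. Keep any Triton X-100 identical between tubes, because it lowers the rate.
5. Lalistat inhibits LAL, so subtract its rate from the vehicle rate to estimate your enzyme. Give the resistant portion separately as an absolute rate.

You should see a larger genotype difference with PI, hardly any Lalistat response in knockouts, and little activity in either group with orlistat, which inhibits lipases broadly. Check a lysosomal marker against the starting homogenates as well. Those pale livers may fractionate poorly, and that or compensation could contribute to your overlap.

Only then decide on breeding. With the new difference Δ and its between-mouse SD, you need about 16(SD/Δ)² + 1 animals per genotype for 80% power. Should Δ stay near zero, compare Lalistat-sensitive activity.

The charge requirement is well established, but near-normal knockout totals are sparsely documented, so trust your side-by-side test for the effect size.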